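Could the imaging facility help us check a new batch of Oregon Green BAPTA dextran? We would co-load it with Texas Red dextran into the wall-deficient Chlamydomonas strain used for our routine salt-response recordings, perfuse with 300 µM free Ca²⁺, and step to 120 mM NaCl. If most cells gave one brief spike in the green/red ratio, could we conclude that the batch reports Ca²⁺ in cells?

Shrinkage can brighten a dye by concentrating it, but your ratio cancels that. The other thing to consider is that you are testing a reagent in an altered cell, which works only if the alteration spares the response being used. Wall-deficient Chlamydomonas would be a poor choice with a hypo-osmotic stimulus, because they tend to stay flat even in near-water and at a 3% threshold, where walled cells spike. Lost wall-membrane contacts may be responsible, though this is unproven.

Your stimulus is salt, however, and that failure doesn't carry over to it. A single spike at 120 mM NaCl is the expected response of a salt-responsive wall-deficient strain, so yes, your conclusion would be sound. Bring your usual cells, allow two hours after loading, and we will record the salt step at 3-5 frames per second.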